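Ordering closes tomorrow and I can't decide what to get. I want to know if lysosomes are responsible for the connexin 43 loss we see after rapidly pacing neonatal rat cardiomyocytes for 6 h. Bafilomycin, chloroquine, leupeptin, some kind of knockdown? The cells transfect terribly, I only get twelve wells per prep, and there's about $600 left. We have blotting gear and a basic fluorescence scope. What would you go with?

I'd buy bafilomycin A1 and an LC3 antibody, plus leupeptin if the quotes allow. Bafilomycin acts quickly enough for a 6 h experiment, and leupeptin confirms the result by blocking lysosomal proteases without changing pH. Skip knockdown with these cells. Chloroquine is the cheap fallback, but it blocks cardiac ion channels, which complicates pacing.

Run paced and unpaced cells with DMSO, 100 nM bafilomycin or 100 µM leupeptin, in duplicate. That fills twelve wells. Match DMSO throughout, add the drugs an hour before pacing, and repeat over three preps. Check that the cells still follow the stimulus at the start and end, because lost capture would look like rescue. If they struggle, try 25 to 50 nM bafilomycin.

Lyse directly in SDS buffer as pacing ends, since junctional Cx43 resists mild detergent, and quantify all the Cx43 bands together against total protein. Probe the same lysates for LC3-II buildup, in paced wells as well as unpaced. Electrical stimulation may weaken a bafilomycin block, though that's uncertain in cardiomyocytes. If the buildup over DMSO is much smaller with pacing, continued Cx43 loss doesn't rule out lysosomes, so lean on leupeptin, checked the same way.

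Cx43 turns over within a few hours, so the drugs will probably raise it even without pacing. Compare each paced sample with its own drug-treated unpaced control. If both drugs shrink the pacing-induced loss, you have good evidence for lysosomes. If the loss persists despite a block that holds during pacing, try 5 to 10 µM MG132 next and check Cx43 mRNA.

Freeze the bafilomycin as single-use DMSO aliquots when it arrives.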